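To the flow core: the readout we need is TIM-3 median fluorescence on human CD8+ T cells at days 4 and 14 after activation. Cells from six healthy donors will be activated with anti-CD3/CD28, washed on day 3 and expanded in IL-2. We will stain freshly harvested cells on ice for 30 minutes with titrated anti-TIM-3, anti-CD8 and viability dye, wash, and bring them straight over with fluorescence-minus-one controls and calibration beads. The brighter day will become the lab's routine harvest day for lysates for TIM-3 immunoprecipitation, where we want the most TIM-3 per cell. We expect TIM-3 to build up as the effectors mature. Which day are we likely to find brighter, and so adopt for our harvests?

I'll start with whether TIM-3 should accumulate. It is induced by activation and sustained by continued stimulation or cytokines. On day 4, the cells are large blasts just one day out of anti-CD3/CD28. By day 14, they have gone eleven days without it. IL-2 can maintain TIM-3, and the positive fraction might even rise, but the cells should be smaller and less activated. Shrinking from 12 to 9 micrometres would nearly halve their surface area. I therefore lean towards day 4 being brighter, though IL-2 feeding could reverse that.

Can I trust the comparison? Beads handle instrument drift, fluorescence-minus-one controls show the changing background, and viability dye excludes dead cells. Fresh, cold staining limits shedding and internalization during handling. Six paired donors should give a fair measure of surface TIM-3.

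But the harvest is for lysates, and these cells are being stained intact. Lysis also recovers TIM-3 from the secretory pathway and intracellular vesicles, which the staining antibody never reaches. Surface brightness ranks total protein reliably only if the exposed fraction is similar on both days. I can't assume that when comparing fresh blasts with late effectors, since synthesis, trafficking and shedding all depend on activation state. A cell with 100 units, 80% exposed, looks brighter than one with 200 units, 30% exposed, yet supplies half as much protein. None of the flow controls would reveal this, and the error would carry into every future harvest.

So I tentatively expect day 4 to be brighter, but I wouldn't adopt it on that basis. I would save CD8+ pellets from both planned harvests, immunoblot equal viable cell numbers lysed in the immunoprecipitation buffer, and adopt whichever day yields more full-length TIM-3 per cell.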